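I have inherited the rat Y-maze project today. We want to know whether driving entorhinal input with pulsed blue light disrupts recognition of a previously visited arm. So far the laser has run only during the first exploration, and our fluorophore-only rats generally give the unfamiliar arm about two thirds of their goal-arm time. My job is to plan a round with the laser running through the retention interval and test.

I can't assume that two thirds will survive the move. In mice, light that is harmless during sampling can leave opsin-free controls at chance when it spans the interval and test, possibly through distraction. The evidence is slim, and rats may differ, but that would leave me no deficit to detect. I'll pencil in 50–55% and first run tethered, opsin-free rats on the exact new schedule. If they clearly beat 50%, their mean and spread will set my group sizes. Otherwise, I'll redesign before booking the main surgeries.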